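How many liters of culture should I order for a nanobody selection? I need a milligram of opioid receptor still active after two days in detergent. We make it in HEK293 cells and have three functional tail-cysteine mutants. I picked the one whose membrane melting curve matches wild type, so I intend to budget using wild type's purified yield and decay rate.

Best answer: Membrane stability rankings of tail-cysteine mutants can reverse after purification. Your pick could have lost a palmitate that matters in detergent, while a rejected mutant might last well. Before ordering, purify a little of all three and wild type into identical selection buffer. Measure background-subtracted activity before and after two days at your working temperature, and choose by A(t)/A(0). Map palmitate by tandem mass spectrometry without reduction or alkylation, and keep that cysteine. Liters needed equal 1 mg divided by the product of that construct's retained fraction and active yield in mg per liter.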